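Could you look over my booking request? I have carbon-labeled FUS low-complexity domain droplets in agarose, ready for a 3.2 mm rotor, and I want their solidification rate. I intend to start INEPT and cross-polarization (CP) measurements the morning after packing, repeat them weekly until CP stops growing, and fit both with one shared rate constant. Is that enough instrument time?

Book more time at both ends, and drop the shared constant. Solid can appear within hours, so measure immediately and repeatedly for two days. Then continue to about ten weeks, even with CP flat. Fit CP growth alone, and allow INEPT a shallow dip followed by a climb with sharpening lines. That climb probably reflects quicker tumbling of the protein still in the liquid, so it would not prove that solid had dissolved. Experience varies among labs, so test this by tracking linewidths and proton and carbon T2 in your sample.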